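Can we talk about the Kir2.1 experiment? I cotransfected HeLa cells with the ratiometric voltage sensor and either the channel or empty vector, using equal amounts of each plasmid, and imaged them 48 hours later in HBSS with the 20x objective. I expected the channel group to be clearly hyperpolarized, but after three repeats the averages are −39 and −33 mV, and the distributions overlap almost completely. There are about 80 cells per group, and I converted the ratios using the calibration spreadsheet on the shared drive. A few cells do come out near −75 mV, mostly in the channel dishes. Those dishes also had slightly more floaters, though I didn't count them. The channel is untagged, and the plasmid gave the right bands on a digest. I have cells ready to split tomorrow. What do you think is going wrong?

Most likely, few of the cells you're measuring have much Kir2.1. The ones near −75 mV suggest that it works when present.

1. Strong expressers may be dying or detaching, which would fit the floaters. Image at 24 hours and try less channel DNA.

2. Sensor-positive cells may express too little channel. Cotransfection usually overlaps well, but levels vary. Try 3:1 channel to sensor.

3. The calibration may not match your optics, or background may be compressing the ratios. Compare background-subtracted membrane ratios, and distrust the millivolts until you've calibrated with that objective. If yours is an ASAP-type sensor excited at 480 and 400 nm, also check the 400 nm images for internal spots. Trapped sensor can be bright there yet dark at 480 nm, making whole cells read variably too depolarized. Trace the rim at 480 nm, avoiding those spots, and measure the same pixels in both channels.

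Tomorrow, plate for 1:3, 1:1 and 3:1 channel to sensor, plus your control, holding sensor and total DNA constant with empty vector. Image at 24 and 48 hours, counting attached fluorescent cells. Improvement earlier or with less channel points to toxicity, while improvement with more points to underexpression.

The quickest check is to image the same cells before and after adding 200 µM barium chloride, using sulfate-free saline because barium precipitates in HBSS. Cells with working Kir2.1 should depolarize. A few large responders would confirm patchy expression, whereas widespread responses absent from controls would implicate the measurement.

If responders stay rare, sequence the plasmid and switch to Kir2.1 with a linked red marker, so you can pick expressing cells.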